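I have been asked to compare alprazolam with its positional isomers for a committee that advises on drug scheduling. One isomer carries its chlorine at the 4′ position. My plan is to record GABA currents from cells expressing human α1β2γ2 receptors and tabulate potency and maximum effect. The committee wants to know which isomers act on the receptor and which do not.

The entry I could most easily get wrong is "does not act". Certain 4′-halogenated benzodiazepines look flat at this receptor, yet with flumazenil present they cut the current by roughly 25–40%. That is true of at least one triazolobenzodiazepine, which is alprazolam's class, so an ordinary curve cannot clear my 4′ isomer.

I will run any seemingly silent isomer from 0.96 to 3000 nM, both with and without 3000 nM flumazenil, in four or more independent experiments. Each concentration goes on first without GABA, then with GABA near EC10. In the antagonist arm, flumazenil belongs in both solutions. I also need matched vehicle runs for each arm and a check that flumazenil blocks diazepam.

I am looking for currents smaller than those in GABA plus flumazenil. If I find them, I will compare GABA, added flumazenil, and added flumazenil plus isomer in the same cells, correcting for rundown.

A confirmed drop would not establish a binding site or abuse liability. I will give it to the committee as "inhibition in the presence of flumazenil", in its own column beside potentiation.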